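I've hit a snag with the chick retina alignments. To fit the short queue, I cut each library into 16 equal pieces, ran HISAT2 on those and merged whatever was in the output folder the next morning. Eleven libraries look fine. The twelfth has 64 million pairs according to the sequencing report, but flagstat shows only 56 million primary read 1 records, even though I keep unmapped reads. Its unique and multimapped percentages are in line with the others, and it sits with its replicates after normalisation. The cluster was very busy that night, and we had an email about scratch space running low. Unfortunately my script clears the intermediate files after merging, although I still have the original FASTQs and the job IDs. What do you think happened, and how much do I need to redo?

Almost certainly two of the 16 pieces missed the merge. Each holds 4 million pairs, and 14 of them make exactly 56 million. Losing whole pieces just reduces depth, which is why the percentages and clustering look normal. You should only need to redo that library.

1. Check the job records now, before they expire. On Slurm, use sacct -j JOBID --format=JobID,State,ExitCode,Elapsed,End. Two tasks that timed out or were pre-empted need more time or a requeue. End times after your merge mean they were still queued or running. Failures with write errors in any surviving logs point to scratch. If all 16 finished in time, suspect the split or a failure hidden inside a pipe.

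2. Count the reads in both original FASTQs and check them against the facility's checksums. If they hold only 56 million pairs, you're missing a file or part of a transfer and need to fetch it again.

3. Check the free scratch space, then rerun the library with the same 16-way split and settings. HISAT2 learns splice sites as it goes, so aligning it whole would treat it slightly differently from the other eleven. Rerunning all the pieces is also safer than patching the existing BAM.

4. Compare all twelve BAMs with their FASTQ pair counts using samtools view -c -f 64 -F 2304. They should match exactly, allowing for any trimming losses, and a library can look fine while missing a piece. Then recount and renormalise.

Before resubmitting, add set -euo pipefail and make the merge depend on every task succeeding, using --dependency=afterok on Slurm. Have it require 16 named BAMs that pass samtools quickcheck, and delete intermediates only once the merged read count matches the input.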